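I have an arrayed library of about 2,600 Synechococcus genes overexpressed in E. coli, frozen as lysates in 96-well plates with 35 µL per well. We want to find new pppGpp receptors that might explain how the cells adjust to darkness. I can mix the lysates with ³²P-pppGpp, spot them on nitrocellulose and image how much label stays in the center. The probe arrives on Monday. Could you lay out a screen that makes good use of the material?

Most people would screen in duplicate with probe alone, then challenge the hits with unlabeled GTP. That order can lose the receptors you want. Host GTP-binding proteins capture pppGpp in every lysate, and overexpressed ones can widen a plate's spread. A modest selective binder then misses the cutoff and is never retested.

Screen the entire library both with and without GTP instead. At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so it should quiet that background while sparing selective sites.

1. Reserve 10 µL of every lysate for each pass before budgeting any repeats.
2. Pilot both conditions on empty vector, a GTPase and a known selective binder. GTP should lower the first two while the third stays distinct. Otherwise, titrate it.
3. Mix 10 µL lysate with 10 µL of roughly 0.2 nM probe in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. Include 100 µM GTP in one pass.
4. Incubate for 10 minutes at room temperature, spot about 2 µL, dry and image.
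5. Calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
6. For each plate and condition separately, calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving out added controls.
7. Advance anything above 2.5 in either pass. Demanding both would throw away what each finds alone.
8. Treat hits that persist or emerge with GTP as possibly selective, and those that vanish as probably binding GTP too. Check raw fractions, since a tighter spread alone raises Z.
9. Confirm with purified proteins, binding curves and unlabeled competitors.

Evidence for the gain is thin, so I cannot predict how many extra receptors you will find. The 100 µM is a working value, and resisting it does not establish selectivity at millimolar cellular GTP.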